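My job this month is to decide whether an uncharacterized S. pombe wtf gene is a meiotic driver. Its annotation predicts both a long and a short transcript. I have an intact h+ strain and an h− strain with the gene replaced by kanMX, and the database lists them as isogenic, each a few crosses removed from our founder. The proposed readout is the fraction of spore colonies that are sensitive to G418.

Most people would confirm the deletion junctions, check the markers and mate the strains. If I did only that and got 50%, I could not distinguish an inactive gene from a suppressed one. Any of those earlier crosses might have converted part of a paralog to the driver's sequence, giving it the ability to neutralize the poison. How often that occurs is unknown, but the word "isogenic" does not exclude it.

So sequencing comes first. I will list the paralogs most similar to the predicted poison, giving priority to antidote-only genes and keeping imperfect matches. From these very h+ and h− stocks, I will amplify each candidate and the target locus with unique flanking primers and get complete Sanger coverage. Comparing parents with each other is insufficient, as they could share a conversion. I also need the reference and driver alignments, particularly across repeats and the last exon.

A suspect locus gets deleted in both parents, with the unmodified cross run alongside. If drive still fails to appear, I will test one integrated copy in a divergent isolate against empty vector before calling the gene inactive.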